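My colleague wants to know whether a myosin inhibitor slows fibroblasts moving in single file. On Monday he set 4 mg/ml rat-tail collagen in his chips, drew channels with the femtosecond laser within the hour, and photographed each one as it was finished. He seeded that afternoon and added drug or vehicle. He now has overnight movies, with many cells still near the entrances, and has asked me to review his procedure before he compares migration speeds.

The speed comparison assumes that the cells had open channels, and these chips probably had none. The laser opens collagen with an expanding bubble. When the gel is freshly set, the opening closes as that bubble collapses. His photographs were taken while gas could still have been propping up the walls. Cells near the entrances may therefore be facing solid matrix, and any drug effect could reflect invasion of that matrix. I recommend repeating the experiment as follows, with the second step as the essential change.

1. Treat glass and PDMS with aminosilane and then glutaraldehyde to anchor the collagen.
2. Cast and thermally set the gels on Monday, keep them hydrated, and write on Tuesday, about 24 hours later. Use the same interval for drug and vehicle chips.
3. Calibrate on a spare Monday gel. Try 800 nm at 1.2–1.4 W through a 40×, 0.8 NA water objective. Dose follows power divided by scan speed, so reduce speed until cavitation begins. Repeat for every depth used, as deeper channels run narrower.
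4. Write channels near 8 µm and tune for these fibroblasts. Tighter ones discourage entry, while 12 µm ones connect more readily but let several cells in together.
5. Wait out the bubbles, which can take two hours, then measure cross-sections by confocal reflectance.
6. Confirm that fluorescent beads of about 0.5 µm travel from end to end. Cells would block them, so this must precede seeding. If channels have shut, look up the casting time before increasing pressure.
7. Seed the verified chips, apply the treatments and compare speeds.

The day's wait probably lets the network strengthen, although that explanation is unconfirmed and the evidence is qualitative. If he needs a quicker turnaround, he should write matching channels in gels of different ages and take the earliest that dependably passes steps 5 and 6.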